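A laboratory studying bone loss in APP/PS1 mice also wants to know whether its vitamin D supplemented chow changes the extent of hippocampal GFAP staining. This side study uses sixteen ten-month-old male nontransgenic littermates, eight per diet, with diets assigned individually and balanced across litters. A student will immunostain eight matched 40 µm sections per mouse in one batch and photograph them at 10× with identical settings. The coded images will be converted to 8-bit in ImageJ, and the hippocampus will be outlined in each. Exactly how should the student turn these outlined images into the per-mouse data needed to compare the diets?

The quantity of interest is the extent of staining, which points to the fraction of hippocampal area that is GFAP positive. Mean intensity would mix coverage with staining strength and background, while cell counts would be unreliable where processes overlap in 40 µm sections at 10×.

Little besides diet separates the groups. Age and sex are the same, litters are balanced, sections are matched, and staining and imaging are shared. Individual diet assignment makes the mouse the experimental unit. Plaque-associated astrocyte clusters might complicate the analysis in APP/PS1 animals, but these are nontransgenic littermates, so there is no reason for plaque masking or stratification.

The main error both groups could share is a poor threshold, which would either count background or lose fine processes. Choosing it on coded images spanning the staining range deals with that adequately. With one staining batch and identical acquisition, a single cutoff is justified, whereas adjusting it for each image could erase a real difference. Section thickness inflates apparent coverage in both groups, but still permits a relative comparison. Dividing by outlined area accounts for differing outline sizes, and combining sections within animals prevents 128 sections from being treated as independent observations.

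While blinded, choose one threshold separating astrocytes from background on representative images and apply it unchanged throughout. In ImageJ, measure Area and Area Fraction within each outline, leaving Limit to Threshold unchecked. Average each mouse's eight percentages, weighted by outlined area, to obtain one percent GFAP-positive value. Then decode and compare eight mice per diet with Welch's t-test, reporting the difference and confidence interval. I am confident this standard analysis is appropriate.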